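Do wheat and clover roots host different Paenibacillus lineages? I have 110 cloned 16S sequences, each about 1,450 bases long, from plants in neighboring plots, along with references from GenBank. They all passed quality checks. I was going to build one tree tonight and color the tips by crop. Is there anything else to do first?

Check for copy types first. Paenibacillus genomes can carry differing 16S copies, so one strain may masquerade as several lineages. Add individual copies from complete genomes to your tree. If each genome's copies cluster together, pooling is fine. Otherwise, find alignment blocks that distinguish copies within strains and recur across strains. Use them to classify your clones and the GenBank references, omit ambiguous sequences, and analyze one type at a time. Because inference methods can still disagree widely, call a clade crop-specific only if likelihood, parsimony, and Bayesian trees all recover it.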